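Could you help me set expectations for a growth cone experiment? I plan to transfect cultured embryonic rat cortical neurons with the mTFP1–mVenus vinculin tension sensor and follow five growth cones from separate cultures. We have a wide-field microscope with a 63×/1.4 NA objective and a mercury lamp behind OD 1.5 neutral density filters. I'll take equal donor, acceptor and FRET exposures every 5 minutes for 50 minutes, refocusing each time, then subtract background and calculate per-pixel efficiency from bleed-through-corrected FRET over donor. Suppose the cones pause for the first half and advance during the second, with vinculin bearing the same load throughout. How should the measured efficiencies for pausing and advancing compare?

The sensor's FRET depends on how far its elastic linker is stretched, so it reports the average load per vinculin molecule. If that load stays constant, advancing gives the efficiency no reason to change. A moving cone may become thinner or redistribute its vinculin, but these changes scale the FRET and donor signals together and largely cancel in a background-subtracted ratio. Refocusing keeps the images comparable, and at typical speeds of roughly a micron per minute or less, the cone moves little between channels.

Because advancing always comes second, it is worth estimating photobleaching. Venus bleaches more readily than mTFP1, and losing acceptors would lower the later efficiencies, resembling increased tension. That would require a substantial light dose, however. Your OD 1.5 filters pass only about 3% of the lamp's light, and you have just 11 time points, or 33 exposures. Assuming a few hundred milliseconds each, that is roughly ten seconds of attenuated light, equivalent to about a third of a second at full intensity. Brief refocusing adds little, particularly in transmitted light.

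As a rough estimate, that dose would bleach a few percent of the acceptor by the last frame, and the averages for the two phases are separated by only half the total dose. A 2% relative loss would move an efficiency of 25% to about 24.5%, which is small beside the scatter expected among five dim, changing growth cones.

Average each phase within each cone and compare the five pairs, treating cones as your replicates. You should expect essentially the same measured efficiency during pausing and advancing.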